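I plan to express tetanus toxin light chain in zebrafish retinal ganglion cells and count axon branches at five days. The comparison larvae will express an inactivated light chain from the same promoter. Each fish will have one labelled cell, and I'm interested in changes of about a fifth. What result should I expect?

Tangled arbors are the usual worry, but one labelled cell per fish disposes of that. I would look instead at your sole reference, which is itself a manipulation. When a reference moves the outcome as the treatment does, the gap between them understates the effect. In light-driven disinfection, bare rough plastic removes bacteria from water, probably by adhesion, so subtracting that loss shortchanges a light-activated coating.

If your inactivated protein nudges branching the same way as the toxin, expect a diminished difference, perhaps small enough to dismiss. For fish, that is only a suspicion.

In flies, on thin evidence, the inactivated version IMPTNT-V can slightly alter branching and may keep some activity. So raise reporter-only siblings too. Compare both constructs with them and with each other, and call the control neutral only if its confidence interval excludes shifts that would matter beside a change of a fifth.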